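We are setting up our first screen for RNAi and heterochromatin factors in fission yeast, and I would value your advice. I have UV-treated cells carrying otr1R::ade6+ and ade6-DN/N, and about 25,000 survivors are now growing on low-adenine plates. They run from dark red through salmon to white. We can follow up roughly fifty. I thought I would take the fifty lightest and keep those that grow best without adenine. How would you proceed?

I would pick the pinks that match clr4∆. With your ade6-DN/N allele, clr4∆, dcr1∆ and ago1∆ are all distinctly pink, although clr4∆ looks nearly white with ade6-m210. Your lightest colonies may have chaperone or transcription defects, or may simply fail to make pigment. Your growth test would add to the bias, because chaperone mutants outgrow clr4∆ without adenine.

1. Plate your parent and an ade6-DN/N clr4∆ strain exactly as you plated the screen. The pattern rests mostly on one group's work and results elsewhere are mixed, so trust this control.

2. Take up to fifty colonies of that shade and restreak them with the controls. Save whites separately only if noncanonical regulators interest you.

3. Put aside isolates that are markedly slow or temperature-sensitive on rich plates.

4. Measure tlh or cenH by RT-qPCR. Expect a large increase in general heterochromatin mutants and little change in RNAi mutants.

5. Run H3K9me2 ChIP with act1 as the reference. General mutants lose the mark at dg and tlh. RNAi mutants keep it at tlh and retain about a third to a half at dg.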